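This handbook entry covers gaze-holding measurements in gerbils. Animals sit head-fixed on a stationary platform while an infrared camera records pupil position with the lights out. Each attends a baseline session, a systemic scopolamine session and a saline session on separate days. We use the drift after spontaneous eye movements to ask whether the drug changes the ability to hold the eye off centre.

1. Apply brimonidine 0.2%/timolol 0.5% as well as pilocarpine. Scopolamine blocks pilocarpine's target on the sphincter, leaving a large pupil, whereas brimonidine independently reduces adrenergic dilation.
2. Use both on all three days, because otherwise the drops become a second experimental variable.
3. Before collecting data, find the lowest dose that preserves tracking in darkness under scopolamine. The practice comes from experience with mice and needs verifying in gerbils.
4. Blot the excess and monitor alertness, temperature and pulse, since absorbed drops can sedate the animal and slow its heart.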